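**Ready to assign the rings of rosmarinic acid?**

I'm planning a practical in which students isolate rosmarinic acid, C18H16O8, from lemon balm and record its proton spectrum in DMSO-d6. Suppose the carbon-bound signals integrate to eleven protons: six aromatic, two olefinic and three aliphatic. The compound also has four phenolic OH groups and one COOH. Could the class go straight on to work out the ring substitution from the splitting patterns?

**Best answer**

The number of C–H protons you see for a polyphenolic acid in DMSO-d6 is a minimum, so it needs checking against the formula. Salvianolic acid O shows why. An aromatic and an oxymethine signal are absent from its spectrum, and both turn up as broad singlets once D2O is added. Read without them, a trisubstituted ring can pass for a tetrasubstituted one. If your total were low, it would be worth putting a few microlitres of D2O into the tube and counting again, broad peaks included.

Now do the sum for your case. Sixteen hydrogens minus five exchangeable ones leaves eleven on carbon, and eleven is what you have. There is nothing left for D2O to recover.

Have the students write down that subtraction, then sort the six aromatic protons into two sets of three. In each set they should look for an ortho doublet of about 8 Hz, a meta doublet of about 2 Hz and a doublet of doublets sharing both couplings. Let them assign both rings directly from that spectrum.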